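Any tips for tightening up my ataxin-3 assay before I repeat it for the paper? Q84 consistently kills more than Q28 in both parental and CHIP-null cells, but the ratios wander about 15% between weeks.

Your assay sounds ready to repeat. A 15% wander between weeks is normal for transient expression, and Q84 beating Q28 every time is the result you need. I would keep the method and tighten a few things:

1. Run every condition together each week. Put reagent without DNA, vector, Q28 and Q84 in both lines on the same plate, so that weekly variation affects them all, and fill the outer wells with PBS.

2. Set aside enough material for the whole series. Use one aliquoted endotoxin-free prep per plasmid and single lots of serum and reagent. Check the Q84 repeat length in that prep, since CAG tracts can contract in bacteria.

3. Keep the cells on a schedule. Stay within about five passages, seed counted cells from subconfluent flasks and fix the harvest time. Split each transfection mix between the two lines.

4. Record expression in every run. Measure transfection efficiency and save lysate, because reviewers will ask whether the lines received equal loads. Keep the stacking gel when blotting, as aggregated Q84 can lodge there.

5. Decide on replicates and exclusions beforehand. Four to six independent experiments is a reasonable starting point, but use your existing variance to check that against the smallest effect you care about. Set a minimum transfection efficiency now.

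For analysis, first normalise viability for all three constructs to each line's reagent-only wells. Cells with impaired protein quality control can die from overexpression itself, so Q28 or even a tag alone might harm the CHIP-null line, which the Q84/Q28 ratio would hide. If either does, keep reagent-only wells as the denominator and show the control values beside the ratio.

Average the technical replicates and treat each week as one replicate. Analyse log-transformed values with construct and genotype as factors and week as a block, which takes out shared weekly shifts. Plot each experiment's paired points and give the ratio with its confidence interval.

If you want to claim that losing CHIP specifically worsens Q84 toxicity, the relevant test is the interaction between construct and genotype, which usually needs more repeats than Q84 versus Q28 alone. In that case, spare effort is better spent on a second null clone or a CHIP add-back than on shrinking the 15%.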